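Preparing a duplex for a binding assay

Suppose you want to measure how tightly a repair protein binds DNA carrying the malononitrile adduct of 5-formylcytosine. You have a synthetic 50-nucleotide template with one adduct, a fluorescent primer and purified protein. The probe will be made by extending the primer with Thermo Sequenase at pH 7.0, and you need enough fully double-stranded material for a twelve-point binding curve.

Probe yield depends on which base enters opposite the adduct. Although the adduct is known for reading as T, this enzyme inserts both A and G at pH 7.0, and it pauses after A. Extra dATP therefore leaves more unfinished probe. Favour G by using 37.5 µM dATP and 150 µM dGTP, with 75 µM each of dCTP and dTTP, for two hours at 60 °C. Evidence is limited to short synthetic templates, so check length on a denaturing gel before measuring binding. Expect mostly G opposite the adduct in the finished probe.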